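Urine analysts naturally assume that dividing by osmolality, the total concentration of dissolved particles, corrects for a volunteer's drinking. Yet some signals do not dilute with the urine. When osmolality drops to a quarter, such a signal appears to rise fourfold without having changed at all.

Yeast geneticists score DNA repair by dividing colonies from a cut plasmid by colonies from an intact one. In one helicase mutant, an intact control bearing telomere repeats can itself fail, probably because it is poorly established or maintained. A low count inflates apparent repair. In both fields, the denominator produces the finding.

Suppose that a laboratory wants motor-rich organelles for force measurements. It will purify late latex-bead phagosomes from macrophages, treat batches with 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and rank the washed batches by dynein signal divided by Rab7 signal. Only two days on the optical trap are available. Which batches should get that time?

Here too, the reference is exposed to the very thing that distinguishes the samples, and whichever sample loses most reference will score best. Rab7 stands where osmolality and the control colonies stood, and dynein is the signal that may not follow. The ranking could award the trap to the most depleted membranes.

Removing cholesterol can strip roughly half the Rab7, and flotillin too, without detectably releasing dynein. The score doubles although no motor is added. The dynein also becomes less clustered, so these apparently enriched organelles may move less often and sustain force more briefly.

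Findings are mixed across laboratories, so test this before booking. Equalise bead numbers using optical density at 600 nm and a standard curve, then plot dynein and Rab7 separately against dose, keeping bands in the linear range. Score the fraction of phagosomes that move as well. If dynein per bead is flat, no batch is enriched, and the untreated one should get the trap.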